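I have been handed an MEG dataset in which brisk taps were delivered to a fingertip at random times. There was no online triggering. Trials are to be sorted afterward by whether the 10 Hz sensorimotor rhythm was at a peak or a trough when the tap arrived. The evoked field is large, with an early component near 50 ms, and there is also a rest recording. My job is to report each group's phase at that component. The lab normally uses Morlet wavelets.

If I simply ran the wavelets, I might report that both groups reach the same phase by 50 ms, and blame the sorting or announce a reset. A centered wavelet looks ahead just as a zero-phase filter does. The later evoked field could dominate my estimate even with the groups cleanly opposite at onset.

So I need windows that stop at the time of interest: one ending at the tap for sorting, and another ending at 50 ms. I will Fourier transform each raw window, set negative frequencies to zero, double the positive ones, and apply the complex response of a causal 7.5–12.5 Hz band-pass. After inversion, the last point gives my phase.

I expect roughly opposite group means. That would not prove the rhythm was undisturbed, because a lagging filter mostly reflects activity before the tap.

I do not know how large the distortion is for touch. I will sort rest epochs the same way, add the average tap response, and run both analyses. If the wavelet phases merge there, addition alone can explain it.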